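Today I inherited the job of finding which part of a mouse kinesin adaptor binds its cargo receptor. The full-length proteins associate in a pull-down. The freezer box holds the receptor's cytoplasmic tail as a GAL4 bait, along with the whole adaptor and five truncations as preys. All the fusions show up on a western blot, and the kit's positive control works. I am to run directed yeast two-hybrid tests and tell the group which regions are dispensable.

Calling a region dispensable means comparing fragments that bind with fragments that don't, so I need negatives I can trust. My habit would be to streak six colonies per pair. But a real interaction can turn on the reporters in only about 5–20% of co-transformants. With a responding fraction p, all n colonies fail with probability (1 − p)^n, which is 74% for six colonies at p = 0.05. Neither the blot nor the kit control would warn me. Mixing colonies would only blur a few responders into doubtful growth.

I therefore need to count responders among many separate colonies.

1. I will start with the whole adaptor, picking 100 colonies from medium lacking tryptophan and leucine. Its responding fraction will guide the size of the truncation tests.
2. Each truncation gets 50–100 colonies, and 100 wherever a negative would set a boundary. Catching one responder with 95% probability takes n ≥ ln(0.05)/ln(1 − p), or 59 at p = 0.05.
3. I will patch each colony lightly onto two grids. One selects only for the plasmids, and the other also lacks histidine and adenine and contains X-α-Gal.
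4. Bait with empty prey vector and prey with empty bait vector get equal numbers and identical handling.
5. After three to five days, I will read everything together and divide the growing, blue patches by the viable colonies tested.
6. I will compare each pair with its controls by Fisher's exact test, adding colonies if it is borderline. An excess that recurs in a fresh transformation counts as an interaction, even if most patches fail.
7. I will record zeros as "not detected", with a 95% upper bound near 3/n, and check infrequent positives by pull-down.

The evidence for such low fractions is narrow, so my first count will show whether this adaptor behaves that way. I must not read the percentages as affinities.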